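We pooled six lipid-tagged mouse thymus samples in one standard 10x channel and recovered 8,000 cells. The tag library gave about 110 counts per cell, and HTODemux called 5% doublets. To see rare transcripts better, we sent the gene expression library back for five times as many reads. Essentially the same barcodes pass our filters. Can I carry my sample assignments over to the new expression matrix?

Yes. The time to worry is when tag counts climb from hundreds into thousands per cell, because HTODemux can then mislabel good singlets as doublets. You resequenced only the expression library, so the counts it classifies are unchanged, and about 110 per cell is usually enough. Your rate also fits the loading: six equal samples should show about 6.4% × 5/6, or 5.3%, detectable doublets. Join the existing labels to the new matrix by barcode, keep the singlets, and continue with your normal quality control.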